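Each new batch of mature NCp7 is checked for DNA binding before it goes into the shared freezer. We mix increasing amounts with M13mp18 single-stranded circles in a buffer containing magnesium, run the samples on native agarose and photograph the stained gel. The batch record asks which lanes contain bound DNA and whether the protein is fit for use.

1. Look for bound DNA ahead of the protein-free band. NCp7 pulls the loose circle into a particle small enough to outrun free DNA despite its added mass and reduced charge. Scoring only upward shifts can fail a good batch.
2. Keep DNA at 1 ng/µL in 100 mM NaCl and 1 mM magnesium, pH 7.4, for 30 minutes at 37 °C. Concentrated DNA, low salt, missing magnesium and linear molecules all encourage particles to fuse.
3. Titrate through 0.30–0.38 µM protein. This DNA supplies about 3 µM nucleotides, and compaction peaks near one protein per 8–10 nucleotides.
4. Run a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours, then stain. The long run separates the states.
5. Record faster bands as compacted, slower bands as probably coated, and smears or well signal as probably aggregated. Aggregation is a separate step promoted by excess protein, so it does not mark the onset of binding.
6. Repeat a smeared reaction with both partners diluted equally. A return to the fast band supports your assignment, and atomic force microscopy can confirm individual particles.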